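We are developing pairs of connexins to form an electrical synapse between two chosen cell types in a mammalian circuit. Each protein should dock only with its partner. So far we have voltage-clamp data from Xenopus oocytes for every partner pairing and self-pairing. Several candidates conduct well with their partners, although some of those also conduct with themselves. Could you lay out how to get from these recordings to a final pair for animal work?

Keep the candidates that conduct with themselves for now, and let mammalian cells decide their fate. Self-coupling in oocytes can be undetectable in mammalian cells and animals, so filtering on your present data could remove a good pair. This has been seen for only one variant and remains unexplained, which means your positives may well persist. Your recordings are still useful for gating and rectification.

1. Transfect separate HEK293FT populations with green or far-red connexin fusions and plate them together. Cells internalize docked junctions and pick up their neighbour's colour. By flow cytometry, exclude doublets and calculate 100 × dual-labelled cells / transfected cells.

2. Test every variant against itself, its partner, Cx36 and Cx43, with about six replicates each. Expect roughly 1–3% for incompatible proteins and 12–25% for compatible ones, but judge against your own incompatible controls. Confirm membrane localization before trusting a negative.

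3. Perform dual patch clamp in cells lacking Cx43 and Cx45, since native coupling can conceal added current. Begin with about ten pairs per condition. Hold at −45 mV and step one cell from −160 to +70 mV. Compare junctional current at the largest voltage difference with untransfected knockout pairs, using rank-sum tests corrected for multiple comparisons.

4. Make the decision here. Advance a pair if its partners couple and both self-pairings remain at background, whatever the oocytes showed. Check that the uncertainty excludes leakage your circuit could not tolerate. Redesign if unwanted coupling persists.

5. In animals, express each variant alone on both sides of the circuit. Compare physiology and behaviour with untreated animals and those given the intended pair, which should be the only group affected. Connected C. elegans neurons offer a connexin-free intermediate test.

Indirect animal readouts can miss weak coupling, so record from neighbouring neurons carrying the same variant if that matters. These docking assays also leave coassembly with native Cx36 untested.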